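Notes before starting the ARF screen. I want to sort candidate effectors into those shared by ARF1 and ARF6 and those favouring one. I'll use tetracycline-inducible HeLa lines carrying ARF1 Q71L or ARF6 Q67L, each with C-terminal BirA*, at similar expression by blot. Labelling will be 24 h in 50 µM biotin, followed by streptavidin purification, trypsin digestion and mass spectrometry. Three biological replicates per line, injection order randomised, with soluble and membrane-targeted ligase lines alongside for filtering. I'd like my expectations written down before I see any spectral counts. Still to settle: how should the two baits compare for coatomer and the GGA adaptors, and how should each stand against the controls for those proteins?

Let's follow the signal from the bait. We first need GTP-bound ARF, so could a substitution borrowed from RAS leave it inactive? Q71L and Q67L remove the catalytic glutamine, and ARFs hydrolyse GTP very slowly even with it, so both should accumulate in the active state. The C-terminal ligase also spares the myristoylated N-terminus needed for membrane binding.

Next comes location. ARF1 recruits coatomer to Golgi membranes and GGAs to the trans-Golgi network, while ARF6 works mainly at the plasma membrane and endosomes. Prolonged ARF1 Q71L expression distorts the Golgi, but it holds coats on membranes, which favours labelling.

Then we capture and digest. Biotin stays attached after a coat dissociates, and although biotinylated peptides may remain on the beads, the others identify the protein. We could lose scarce GGAs or poorly exposed coatomer subunits, but those losses should not reverse the comparison between baits.

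We should therefore write down that coatomer and the GGAs will favour ARF1, standing clearly above both ARF6 and the controls. For ARF6, we expect coatomer near control levels and GGAs at background or modestly above it, since the similar effector-binding surface permits some contact on endosomes.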